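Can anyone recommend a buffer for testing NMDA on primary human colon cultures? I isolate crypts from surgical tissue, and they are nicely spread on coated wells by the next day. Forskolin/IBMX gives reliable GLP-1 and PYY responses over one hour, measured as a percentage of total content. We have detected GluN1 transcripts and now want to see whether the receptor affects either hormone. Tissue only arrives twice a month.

Most people would begin by dropping MgCl₂ from their saline, since magnesium blocks the resting channel. Please don't commit a donor's plate to that. Even well-spread crypts can float off quickly without it, probably because their integrins cannot make do with calcium. Protocols written for GLUTag cells are misleading here, as that line tolerates the omission.

Use your normal saline with 1.2 mM MgCl₂ and 10 µM glycine, and keep that magnesium level for every wash. Only lower it during stimulation after testing spare wells at 1.2, 0.6, 0.3 and 0.1 mM for the whole hour, including all pipetting. Photograph and count the same spots at the start and finish. Pick the lowest level at which attachment, LDH leakage, basal release and your forskolin/IBMX response resemble those at 1.2 mM. The detachment warning is based on limited observation, so your own pilot has to set the threshold.

In the real experiment, spin the supernatants and check the wells again, because lost crypts shrink the lysate and inflate percentage release. If NMDA has no effect, remember that the remaining magnesium could be hiding one.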